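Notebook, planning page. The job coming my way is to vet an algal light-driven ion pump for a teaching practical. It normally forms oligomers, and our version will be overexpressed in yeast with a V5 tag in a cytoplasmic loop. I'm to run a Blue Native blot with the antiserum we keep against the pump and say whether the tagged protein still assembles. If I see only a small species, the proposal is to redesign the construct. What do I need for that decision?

A native band appears when a form survives extraction, reaches the blot and binds enough antibody to be seen. So I could lose the band at the last stage with the oligomer still there.

That happens with the overproduced, c-Myc-tagged bacterial channel P66. Antiserum overlooks one mutant's complete complex that anti-tag finds, and anti-tag overlooks another variant that antiserum finds. I don't know that our pump does the same, but if so, I could discard a good construct.

I'll first confirm membrane delivery and solubility in my detergent. Then I'll split each extract between two native blots, one for antiserum and one for anti-V5. Both need equally expressed, untagged pump and empty-vector yeast. I'll also measure light-driven transport with those controls, remembering that activity doesn't prove full assembly.

A specific oligomer band on either blot will mean that some assembles. If one probe shows nothing, I'll draw no conclusion from it and try more antibody and longer exposure. I'll recommend redesign on assembly grounds only if both show just smaller forms while the untagged pump assembles fully.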